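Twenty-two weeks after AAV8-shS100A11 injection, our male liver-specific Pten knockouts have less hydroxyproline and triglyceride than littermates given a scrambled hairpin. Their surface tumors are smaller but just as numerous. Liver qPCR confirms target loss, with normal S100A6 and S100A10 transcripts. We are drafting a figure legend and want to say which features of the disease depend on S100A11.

Writing "S100A11 drives fibrosis but not tumor formation" could exaggerate the first claim and get the second wrong. Consider how the measurements arise.

Let an outcome be Y(a, b), where a and b are S100A11 and S100A10 protein relative to controls. You want Y(a, 1) − Y(1, 1), but you measured Y(a, b) − Y(1, 1). The bias is therefore Y(a, b) − Y(a, 1), which vanishes when b = 1.

Months of knockdown can push b below 1 without any warning from qPCR or short cultures. Obtain b directly by blotting these livers for both proteins with paralog-specific antibodies and dividing normalized treated signals by the control mean.

If b is low, the likely bias is negative for hydroxyproline and positive for tumor number, since S100A10 loss lessens fibrosis and favors tumors in fatty liver. For fat, findings conflict between labs, so determine the sign with a matched S100A10-only knockdown in your colony.

That group supplies Y(1, b). Only restoring S100A10 supplies Y(a, 1) and tests the still unproven masking. Meanwhile, have the legend describe treatment effects.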